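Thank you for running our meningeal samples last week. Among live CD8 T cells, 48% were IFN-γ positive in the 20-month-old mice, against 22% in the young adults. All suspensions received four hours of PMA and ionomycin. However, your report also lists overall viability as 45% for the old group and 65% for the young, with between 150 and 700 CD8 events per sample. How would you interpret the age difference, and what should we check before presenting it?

The increase is plausible, but I would present it as preliminary. Old mice accumulate memory CD8 T cells, which readily make IFN-γ, so it may reflect a shift in subsets. PMA and ionomycin also measure capacity to make the cytokine, rather than production in vivo.

The viability gap is the main concern, because selective death could inflate or shrink the difference. We should check viability within the CD8 population and whether IFN-γ frequency tracks viability within each age group. We should also check the gates against unstimulated controls for each age, if available, since old tissue is more autofluorescent.

The event counts worry me less. At 150 events, the 95% counting interval is about eight percentage points either way, well below the 26-point gap. I would plot and analyze each mouse or independent pool as one replicate, confirm that both ages were processed together, and see whether the result survives omitting the poorest samples. If CD44 was included, comparing CD44-high cells would help test the subset explanation.

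For the slide, you could say, "A higher proportion of surviving meningeal CD8 T cells from old mice produced IFN-γ after stimulation," with viability and event counts alongside. A repeat with bead counts before and after stimulation would show how much cell loss matters. If these samples are dura, we could also stimulate the tissue whole and digest afterward, since its immune cells may survive better that way. We should first compare live CD8 yield and IFN-γ signal with both orders on a few matched duras, then use the same order for both ages.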